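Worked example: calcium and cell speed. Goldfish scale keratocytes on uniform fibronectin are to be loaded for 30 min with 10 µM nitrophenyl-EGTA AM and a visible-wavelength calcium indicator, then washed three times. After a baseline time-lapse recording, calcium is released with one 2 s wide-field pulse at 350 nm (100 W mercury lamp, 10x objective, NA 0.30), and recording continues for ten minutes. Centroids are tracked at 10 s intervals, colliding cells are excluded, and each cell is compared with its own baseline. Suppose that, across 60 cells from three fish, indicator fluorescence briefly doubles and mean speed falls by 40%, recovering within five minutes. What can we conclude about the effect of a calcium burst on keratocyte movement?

Your pulse delivers both calcium and ultraviolet light, so the first question is whether light alone could slow the cells. A mercury lamp through a 10x, NA 0.30 objective might spread several milliwatts over a few square millimetres, giving very roughly 0.2 to 1 J/cm² in two seconds. That is comparable to a few minutes of the near-ultraviolet in sunlight, at a wavelength that proteins and DNA barely absorb. It is unlikely to remove 40% of a keratocyte's speed. Recovery while imaging continues also argues against cumulative damage from exciting the indicator.

Photolysis releases cage fragments too, including a reactive nitroso product. These would have to impair the motility machinery substantially despite millimolar cellular glutathione, which should scavenge much of the modest amount formed. That is a less likely explanation than the calcium rise you actually observe, since calcium acts on contractility, actin turnover and adhesion on this timescale.

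Finally, the cage and indicator buffer calcium and may alter movement before the flash. However, each cell's baseline is recorded after loading, so a standing effect is already included in your comparison. It would not produce a dip that begins at the pulse and then reverses.

You can reasonably conclude that a brief, cell-wide calcium rise reversibly slows these keratocytes on fibronectin, by about 40%, with recovery within five minutes. Giving the same pulse to cells loaded with indicator alone would confirm that light contributes little, and I would expect their speed to hold. The doubled fluorescence does not necessarily mean doubled calcium concentration, and centroid tracking does not tell you whether protrusion, adhesion or contraction changed, or whether natural calcium transients act in the same way.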